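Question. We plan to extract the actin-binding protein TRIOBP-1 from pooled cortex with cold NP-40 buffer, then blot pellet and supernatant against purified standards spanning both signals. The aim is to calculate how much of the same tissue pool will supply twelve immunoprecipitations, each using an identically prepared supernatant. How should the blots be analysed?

Model answer. Nonlinear band intensity is the usual concern, but the bracketing standards allow calibration.

The pellet lumps together everything that sediments, and such totals mislead when credited to one component. Total staining of a DNA repair protein in yeast nuclei likewise includes clumps that don't report DNA trimming. Here the pellet probably includes much functional, actin-bound TRIOBP-1, and could fall as aggregates rise. Judging aggregation would need harsher washes shown to clear actin but spare a known aggregate.

However, this question concerns only supernatant yield. Pelleted protein is equally unavailable whatever brought it down, so the mild extraction serves as planned. Read the supernatant against the standards, express the yield per milligram of tissue, and divide the amount needed for twelve reactions by that yield.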